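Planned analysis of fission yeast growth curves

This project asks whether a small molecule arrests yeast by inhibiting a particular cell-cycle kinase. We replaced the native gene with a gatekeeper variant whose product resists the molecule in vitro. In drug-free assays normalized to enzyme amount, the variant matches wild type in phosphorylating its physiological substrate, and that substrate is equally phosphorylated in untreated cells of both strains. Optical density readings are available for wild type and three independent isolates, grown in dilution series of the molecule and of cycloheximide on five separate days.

Start from the variant's activity on a separate substrate, since this decides whether the ordinary resistance ratio can be trusted. Trouble arises when a gatekeeper change weakens the enzyme. Cells may then sustain normal growth through another kinase, and a molecule that also blocks that kinase can appear equally or more potent in the mutant. Here substrate phosphorylation matches wild type both in vitro and in cells. There is no shortfall for another kinase to cover, so we will use the ordinary ratio without adding backup-directed or backup-sparing compounds.

1. We will subtract the medium blank and express growth relative to the same strain's vehicle wells on the same day.

2. We will fit a full dose-response curve for each strain, compound and day. If a curve does not reach half-maximal inhibition, its EC50 will be reported as a lower bound.

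3. For each isolate and day, we will calculate d = ln[EC50(variant)/EC50(wild type)]. We will inspect the isolates separately for agreement, then average them within each day, because they share a wild-type reference.

4. We will report R = exp(mean d). Its 95% interval will be exp(mean d ± 2.776 × s/√5), where s is the standard deviation of the five daily values. We will state whether this precision resolves a 1.5-fold shift.

5. We will treat cycloheximide identically to detect any general change in drug sensitivity.

An R clearly above one for the test molecule, with no matching cycloheximide shift, will support arrest through the intended kinase. A narrow interval around one will suggest that another target limits growth at these concentrations, given that the variant is both resistant and fully active. A wide interval will be reported as unresolved. Similar shifts for both compounds will point to a general difference between the strains.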